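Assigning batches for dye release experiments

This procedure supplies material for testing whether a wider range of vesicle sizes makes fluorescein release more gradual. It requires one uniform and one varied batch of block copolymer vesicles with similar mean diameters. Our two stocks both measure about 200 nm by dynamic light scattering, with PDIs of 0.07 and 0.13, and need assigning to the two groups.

1. Leave the stocks unassigned for now. PDI responds strongly to aggregates and weakly to small particles, so the 0.07 stock could be broader, reversing your conclusion about release.
2. View both by transmission electron microscopy, because spheres mixed among the vesicles would confound the comparison.
3. Fit small-angle X-ray scattering with a vesicle model to obtain the radius standard deviation over its mean, since √PDI cannot reliably supply this.
4. Assign groups only if those spreads clearly differ, such as 15% against 30%. Otherwise, the experiment lacks its intended contrast.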